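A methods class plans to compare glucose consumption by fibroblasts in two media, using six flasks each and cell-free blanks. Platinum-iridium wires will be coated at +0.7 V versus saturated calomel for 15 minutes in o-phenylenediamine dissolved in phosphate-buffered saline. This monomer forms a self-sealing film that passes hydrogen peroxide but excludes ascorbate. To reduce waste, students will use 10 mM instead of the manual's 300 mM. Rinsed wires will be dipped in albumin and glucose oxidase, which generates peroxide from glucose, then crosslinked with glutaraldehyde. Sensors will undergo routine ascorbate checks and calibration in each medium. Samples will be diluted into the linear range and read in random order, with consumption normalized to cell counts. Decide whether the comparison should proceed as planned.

The thirtyfold cut in monomer is the obvious thing to question, so let's ask whether it should change the film. If thickness simply followed concentration, we might get a thin, leaky coat. But this polymer insulates the electrode as it grows, and deposition largely stops once the surface is sealed. The layer is typically only tens of nanometres thick, so even a millilitre at 10 mM holds far more monomer than a wire needs. Sealing might be slower, but fifteen minutes is generous, and to my knowledge low millimolar concentrations are ordinary for this coating.

Suppose it leaked anyway. Ascorbate would then produce current that looked like glucose, and a medium containing more of it could appear to have been consumed differently. A glucose calibration alone might miss that, but the routine ascorbate check tests it directly on the finished sensors. It would also reveal damage from the crosslinking step.

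Could the lower concentration reduce the amount of enzyme held on the wire? That might matter if glucose oxidase were being trapped during polymerization. Here it is applied afterwards and fixed with albumin and glutaraldehyde, so loading should hardly depend on the monomer bath. Calibration absorbs differences in sensitivity between wires.

What else could give a difference between media when the cells really consume glucose at the same rate? One medium might suppress the response by fouling the surface or scavenging peroxide, but calibration in each medium addresses that, and dilution lessens it. Working in the linear range deals with enzyme saturation and oxygen limitation. Random reading order stops drift from lining up with treatment, while cell-free blanks account for evaporation and glucose changes unrelated to cells. Faster growth in one medium could increase total consumption, which is why the results are normalized to cell counts. Six flasks each is reasonable replication for a class comparison.

None of these alternatives survives in a form that calls for extra work, and I am quite confident the saving is harmless. The comparison should proceed as planned, using 10 mM monomer.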